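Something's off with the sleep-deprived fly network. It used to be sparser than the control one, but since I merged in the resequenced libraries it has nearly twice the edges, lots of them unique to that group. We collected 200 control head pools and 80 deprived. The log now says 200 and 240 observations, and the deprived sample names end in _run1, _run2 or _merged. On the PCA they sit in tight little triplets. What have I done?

You've almost certainly loaded each deprived pool three times: run 1, run 2 and their merge. That turns 80 pools into 240 observations and explains the triplets. The software treats them as independent, so weak and chance correlations pass as edges.

1. Keep one column per pool. Check that the raw counts in _merged equal _run1 plus _run2, then keep only _merged. If they don't, sum the two runs yourself.
2. Confirm that you have 200 control and 80 deprived samples, and make the script stop on duplicate pool IDs.
3. Redo filtering and normalization from raw counts, since the duplicates affected both.
4. Rerun the PCA, where the triplets should be gone, then rebuild both networks and any bootstraps or permutations.

Expect the deprived network to become sparser again, but don't read that as biology yet, because 80 pools reveal fewer edges than 200. Build about 100 control networks from random sets of 80 pools and see whether the deprived edge count falls outside their range. For individual edges, test the difference by shuffling group labels across pools.

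If only the deprived libraries were resequenced, they may also be deeper than the controls. Thin their counts to the control depth and check that your main differences hold.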